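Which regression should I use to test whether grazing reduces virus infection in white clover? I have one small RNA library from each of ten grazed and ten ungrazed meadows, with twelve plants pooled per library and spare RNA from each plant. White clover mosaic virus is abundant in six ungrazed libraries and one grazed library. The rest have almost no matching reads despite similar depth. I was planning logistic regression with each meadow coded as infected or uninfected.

These reads arise when a plant's silencing machinery cuts up viral RNA, so their number reflects host activity as well as virus abundance. Even twelve infected plants can yield an almost empty library, and your strong libraries set no detection limit for the others. If grazing affects silencing, your regression could mistake that for an effect on infection.

Rebuild the response variable first. Run RT-PCR on all twenty pools, including the thirteen apparent negatives, with primers checked against your contigs. Include positive and negative controls, sequence the products, and re-extract unexpected positives. Then test each plant from every pool that amplifies.

Calculate each meadow's prevalence as positives divided by twelve, with a binomial interval, noting any zeros that rest on pooled RT-PCR. Fit a binomial model to these counts, with grazing as a fixed effect and meadow as a random effect.

Evidence on sequencing miss rates is thin, so compare the two assays within each grazing group. Until then, the number infected in those thirteen meadows is undetermined and cannot be coded as zero.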